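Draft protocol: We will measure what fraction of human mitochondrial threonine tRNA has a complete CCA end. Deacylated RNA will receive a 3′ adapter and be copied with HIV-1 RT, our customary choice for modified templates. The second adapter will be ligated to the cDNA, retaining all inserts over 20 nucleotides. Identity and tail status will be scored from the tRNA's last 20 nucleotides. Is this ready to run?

Comments: The enzyme was picked on a broad reputation, which need not hold at any particular modification. This tRNA carries m³C at position 32, where HIV-1 RT can stop more than the M-MuLV derivative ProtoScript II. That matters whenever the answer requires crossing the site.

Here, copying starts at the 3′ end and covers the whole scored stretch well before position 32. A cDNA that stops at m³C is retained and gives the same answer as one that continues. The plan can run as written.

1. Reverse transcribe with HIV-1 RT as usual.
2. Ligate and sequence the cDNA.
3. Divide the reads with a complete CCA by all reads assigned to this tRNA.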